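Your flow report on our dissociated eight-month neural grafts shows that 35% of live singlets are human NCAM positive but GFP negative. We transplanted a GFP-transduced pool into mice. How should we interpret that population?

They are most likely graft-derived human cells that have silenced GFP or never carried it. Silencing is common over months of neural differentiation, particularly with CMV or other viral promoters. A transduced pool also contains varied integration sites and often untransduced cells, whose share can grow after grafting. Start with the GFP-positive fraction at transplantation, thawing a retained vial if necessary. If it was around 65%, there may be little to explain, whereas over 95% favors silencing or selective outgrowth.

Next, check the plots. Dissociation shears neuronal processes and can let soluble GFP leak out, and autofluorescence in older brain can obscure dim cells. A continuous smear suggests variable expression or a gate set too high, while low-scatter events lacking a nucleus suggest NCAM-bearing debris. On the next run, include a cell-permeant DNA dye alongside the viability stain, untransduced human neural cells to set the GFP gate, and ungrafted mouse brain to check nonspecific NCAM staining.

The most direct test is to sort both NCAM-positive populations, ideally several thousand cells each, and measure vector copies by ddPCR or qPCR against a human-specific reference gene. Similar copy numbers indicate that the vector is present but GFP is silenced or lost, and low GFP mRNA then favors silencing over leakage. Human DNA without vector indicates untransduced cells, while intermediate values suggest a mixture or fewer integrations. Mostly mouse DNA means a staining or gating problem.

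If no cells remain, stain sections from the same cohort for human nuclear antigen and GFP, using an antibody to catch weak expression. Add NeuN, SOX9 and Ki67 to see whether the negative cells favor one lineage or are proliferating. Silencing may track neuronal maturation, in which case sorting or patching only green cells would understate the graft's maturity. That link is uncertain, so check whether NeuN-positive human cells lack GFP more often than progenitors do.

Meanwhile, report them as human NCAM-positive, GFP-negative cells, and quantify the graft with human markers, since GFP alone could miss a large, unrepresentative share. For future grafts, sort for GFP before transplanting, or use a validated CAG-GFP knock-in at AAVS1 for more stable expression. Even at AAVS1, GFP can be silenced as progenitors become neurons, so keep the human marker in your panel.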